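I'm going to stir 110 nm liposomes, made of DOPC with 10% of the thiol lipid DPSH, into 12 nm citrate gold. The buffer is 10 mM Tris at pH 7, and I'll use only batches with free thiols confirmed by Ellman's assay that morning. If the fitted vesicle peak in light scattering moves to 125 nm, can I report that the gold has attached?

Thiol oxidation is the usual concern, but your same-day assay covers it. Less obvious is that you are joining two charged surfaces in very little salt. If their signs match, poorly screened repulsion keeps them from getting close enough to react.

Both of yours are negative, the gold from citrate and the vesicles from DPSH's phosphate. Expect the gold to stay free. As it happens, such mixtures can still shift the fitted peak by 15 nm, so you could be reporting a conjugate that doesn't exist.

Thiols alone won't reliably secure this gold, so make the vesicles positive first. Use DOPC, DOTAP and DPSH at 65:25:10 by mass, which should read near +38 mV, and stir with the gold for two hours. Then look for a Z-average 15–45 nm above that of bare vesicles, polydispersity around 0.2 or less, and no separate gold or aggregate peak. Report attachment when those signs agree.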